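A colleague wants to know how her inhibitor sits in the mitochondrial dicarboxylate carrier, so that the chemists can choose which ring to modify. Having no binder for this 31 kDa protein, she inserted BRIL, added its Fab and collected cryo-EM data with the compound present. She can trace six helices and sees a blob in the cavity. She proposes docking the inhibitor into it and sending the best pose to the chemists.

A pose needs resolved side chains, and bending at the BRIL junctions probably blurs them. She should first obtain a more rigid complex. If her helix 4–5 loop is similar in length, poorly conserved and mutable, she can replace it, without linkers, with the nanobody-binding loop of the related uncoupling protein 1, including its supporting residues. She should then adapt that nanobody's framework to bind NabFab and add both, plus the elbow-stiffening nanobody. This has little precedent, so she must verify transport, inhibition and pocket detail before advising the chemists.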